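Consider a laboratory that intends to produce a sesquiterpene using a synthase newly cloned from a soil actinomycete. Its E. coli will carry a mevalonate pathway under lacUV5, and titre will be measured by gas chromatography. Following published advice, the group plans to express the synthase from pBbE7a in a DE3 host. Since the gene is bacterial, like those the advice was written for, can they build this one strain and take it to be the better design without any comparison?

The design is the right place to start, but it needs a control. With a lacUV5-driven pathway, the Streptomyces epi-isozizaene and pentalenene synthases yield roughly three times as much from this T7 package as from the trc vector pTrc99a. Chamomile α-isocomene synthase, however, gains little. That contrast does not establish a rule about bacterial and plant genes, so the origin of a new enzyme cannot settle the matter. A single strain will give a titre without showing whether the alternative would have done as well or better.

The check takes one additional strain.

1. Clone the gene under T7 in the high-copy ColE1 vector pBbE7a, and separately into pTrc99a.
2. Introduce each into the same host containing T7 RNA polymerase, such as DH1(DE3), together with the same medium-copy p15A plasmid bearing the lacUV5 pathway.
3. Grow replicate cultures at 37°C in EZ rich medium containing 10 g/L glucose.
4. At an OD600 of about 0.6, induce with 0.5 mM IPTG. Continue at 30°C for 72 hours beneath a 20% decane overlay.
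5. Quantify the product from both strains against the same calibration.

The package should be copied whole before any part is varied, because its advantage belongs to the combination. The vector, cloning sites and possibly the host differ along with the promoter. Where trc falls behind, it probably supplies too little synthase, although upstream enzymes can also rise in the T7 system and may improve precursor supply. The production choice can be made without resolving this.

A move to another medium or a fermenter calls for the same comparison again. A move to the FPP-responsive gadE promoter for the pathway makes the synthase plasmid less important, and trc is then a reasonable first construct.

For the present project, the group should build both strains and keep the T7 package if it outproduces the trc control.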